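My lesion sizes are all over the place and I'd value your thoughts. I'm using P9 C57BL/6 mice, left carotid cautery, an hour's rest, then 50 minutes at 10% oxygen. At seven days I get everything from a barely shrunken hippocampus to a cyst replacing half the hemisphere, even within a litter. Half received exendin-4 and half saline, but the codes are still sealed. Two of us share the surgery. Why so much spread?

Much of that spread is the model itself. Your protocol is standard, and anything from mild hippocampal shrinkage to a cyst is common in C57BL/6 pups, largely because collateral blood supply differs even between littermates. You're also looking at two groups pooled, so if exendin-4 works, it is widening the range. Nothing here says the experiment has failed.

Keep the codes sealed until you've finished measuring and fixed your exclusions and analysis. Meanwhile, express tissue loss relative to the opposite hemisphere and plot it by hypoxia run, surgeon, operating order, weight and sex. Then unblind and analyse with litter as a blocking factor. The saline group will show your true variability, and an SD around half the mean wouldn't surprise me.

Of the things you can control, temperature is the likeliest contributor, since a degree or so changes the injury appreciably. Differences between runs or chamber positions would point to it. Prewarm the chamber, hold it near 36 °C, keep pups from huddling, and check temperature and oxygen at pup level. Probing each corner is a quick way to find a cold spot.

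Next comes surgery, which would show as a difference between the two of you. Isoflurane is protective, so if you use it, keep exposure consistent and ideally under five minutes. Incomplete cautery can leave a nearly normal brain, so watch each other operate and confirm occlusion by dividing the artery between two sealed points. A trend with operating order would suggest the hour's rest is really much longer for the first pup, which smaller batches will fix. If weight matters, set a window in advance, such as 4 to 5.5 g.

I'd leave the 50 minutes alone unless many saline pups are barely injured or most have cysts, in which case pilot five to ten minutes more or less. If no pattern emerges, accept the spread and size the next study from your saline SD, expecting 20 or more per group.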